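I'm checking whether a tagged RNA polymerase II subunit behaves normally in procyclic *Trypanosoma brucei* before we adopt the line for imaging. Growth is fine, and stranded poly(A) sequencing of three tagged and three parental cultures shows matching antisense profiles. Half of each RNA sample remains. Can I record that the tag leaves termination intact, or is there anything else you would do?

First turn the remaining RNA into stranded, random-primed, rRNA-depleted libraries. Your present data could miss a defect spread across entire units.

In bloodstream cells, removing H4v can nearly double antisense in depleted libraries while leaving poly(A) profiles almost flat. Conversely, removing base J creates local poly(A) peaks that depletion misses, probably because its starting antisense level is tenfold to a hundredfold higher. An untested line therefore needs both views.

For each library type, count the two strands in 5 kb windows spaced 1 kb apart and orient them by transcription unit. Scale to all mapped reads, since scaling to antisense would conceal an even rise. Plot tagged over parental values, inspect unit ends and interiors separately, and make sure sense coverage agrees.

Procyclic cells have no J, so a J-null control would tell you nothing in this stage. The bloodstream patterns may also differ here. Compare parental antisense across your two preparations, and try an H4v knockout if available. If both comparisons are flat, record that neither fraction shows a steady-state antisense change.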